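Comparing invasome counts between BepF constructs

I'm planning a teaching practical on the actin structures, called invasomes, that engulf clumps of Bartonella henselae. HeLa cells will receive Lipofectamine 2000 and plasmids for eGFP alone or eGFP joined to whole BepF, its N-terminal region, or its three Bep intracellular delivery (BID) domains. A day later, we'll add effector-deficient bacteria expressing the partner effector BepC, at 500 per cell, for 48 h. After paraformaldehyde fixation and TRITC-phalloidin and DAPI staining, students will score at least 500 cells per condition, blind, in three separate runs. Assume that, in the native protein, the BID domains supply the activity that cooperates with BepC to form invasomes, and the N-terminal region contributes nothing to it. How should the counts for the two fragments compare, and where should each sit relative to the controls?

What will the students actually see? Phalloidin reports filamentous actin and DAPI reveals bacterial DNA, so a positive is an actin ring around a bacterial clump. At 500 bacteria per cell, loose aggregates could overlie ruffles or stress fibres, and transfection complexes can add DAPI-positive specks. Those would have to mimic compact rings frequently, and mainly with one construct, to change the ranking. That seems unlikely if both features are required. If the BID fragment were inactive, I would see the same sparse background as with eGFP, since BepC alone is a poor trigger.

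Could real activity be hidden? Expression will be uneven and waning three days after transfection, and non-expressing cells will dilute the percentages. However, eGFP fusions should persist long enough, and expression would have to be very poor to erase the difference. Scoring green cells limits that dilution. I also see no delivery problem, because the fragments are made in the cytosol while the bacteria inject BepC.

I therefore expect the three-BID fragment to give clearly more invasomes than the N-terminal fragment. The BID count should be near that for whole BepF, though not necessarily identical, and the N-terminal count should sit at the low eGFP-only background.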